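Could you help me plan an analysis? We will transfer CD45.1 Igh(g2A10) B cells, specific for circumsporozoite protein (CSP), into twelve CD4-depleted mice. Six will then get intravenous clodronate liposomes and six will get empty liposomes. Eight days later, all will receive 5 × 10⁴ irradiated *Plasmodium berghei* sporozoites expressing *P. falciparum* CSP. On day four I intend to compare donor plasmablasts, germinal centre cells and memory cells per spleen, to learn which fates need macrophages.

Count the whole B cell pool as well as your donor cells. In CD4-depleted mice on this schedule, clodronate leaves far fewer splenic B cells, and among the donor subsets only plasmablasts fall further than that pool. Counts per spleen alone could therefore suggest that priming failed across the board.

1. Results differ between labs, so measure total lymphocytes and B cells in both of your groups. Add counting beads to a known fraction of each spleen. Cells per spleen equal (cell events ÷ bead events) × beads added ÷ that fraction.

2. Report these totals in their own panel. If they are similar, keep your planned comparison.

3. If they are lower after clodronate, calculate 100 × donor subset count ÷ total B cell count for each spleen. This step matters most, because it shows which subsets have fallen further than the B cells around them.

4. With lower totals, also put three or four unimmunized recipients per treatment through the same schedule, transferring enough donor cells to count without expansion. The cause of the smaller pool is unresolved, and if it reflects failed recruitment after immunization, dividing by it could hide a real defect. Similar donor frequencies among B cells in these two groups support normalization. If their absolute donor counts are unaffected, use absolute counts.

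5. Give each subset as a percentage of all donor cells too. An even loss preserves those shares, while a selective defect moves them.

A plasmablast deficit that survives normalization may reflect a need for macrophages, although clodronate could be acting in other ways. Unchanged germinal centre and memory values would not prove normal priming, and day four without CD4 help says little about mature responses.

Put beads in the first harvest, and judge each fate only once you have the B cell total for that spleen.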